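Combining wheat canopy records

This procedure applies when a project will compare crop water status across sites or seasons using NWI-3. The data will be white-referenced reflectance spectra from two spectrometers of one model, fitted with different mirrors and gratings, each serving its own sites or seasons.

1. Read the same wet and dry plots simultaneously with both setups, each following its usual protocol. Such configurations give offset NWI-3, and white referencing may not remove this.
2. Judge the paired differences against the effect you seek, because correlation doesn't show agreement. Pool if they are negligible.
3. Correct systematic differences that matter, trying the mean difference first. Verify on other plots to learn what error remains.
4. If pairs are missing, or differences are large and erratic, instrument and crop effects are inseparable, so compare only within each setup.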